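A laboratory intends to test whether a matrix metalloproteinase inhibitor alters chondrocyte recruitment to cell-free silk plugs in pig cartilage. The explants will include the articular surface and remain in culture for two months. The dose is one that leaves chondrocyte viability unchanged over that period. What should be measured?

Toxicity comes to mind first, but the chosen dose answers that worry. Less obviously, the drug acts on the place that the cells must leave. When an outcome has a second contributor, whichever group has more of it looks superior. In choice experiments, for instance, habitually picking a formerly rewarded option gets scored as exploration.

The second contributor here could be surface erosion, which appears to free chondrocytes in cultured bovine cartilage. If the inhibitor keeps pig surfaces intact, deteriorating controls could collect more cells, and protection would be reported as impaired recruitment. Results differ across laboratories, and this system needs its own check.

Measure surface damage and plug cells in the same vertical sections, with fresh explants as the baseline. Grade blind from 0 (smooth) to 3 (complete loss), and compare counts both unadjusted and at similar grades. If the grades scarcely overlap, state that attraction cannot be separated from release.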